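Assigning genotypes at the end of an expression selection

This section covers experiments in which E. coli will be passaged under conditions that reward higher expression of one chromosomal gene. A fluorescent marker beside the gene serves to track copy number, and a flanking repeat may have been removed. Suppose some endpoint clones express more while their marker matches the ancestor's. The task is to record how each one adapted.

A quick entry of "promoter mutant" risks mislabeling an amplified clone. At galK under selection in 0.1% galactose, amplification occurs with an unchanged adjacent marker, even after repeat deletion. Assume it is possible at other loci. Real promoter mutants are common under other conditions and look the same.

1. Streak each population and pick a high-expression colony and an ancestral-looking sibling, which provides a matched comparison.
2. Grow both overnight in the evolution medium to maintain selection, then extract genomic DNA.
3. Run triplicate qPCR on the selected gene and a reference outside the amplified region, including the single-copy ancestor. This is the essential step, because it finds copies the marker misses.
4. Determine each per-cycle amplification factor, E, from a genomic dilution series, since primers differ. Calculate copies as E_gene^ΔCt_gene / E_ref^ΔCt_ref, with ΔCt as ancestor minus clone.
5. Score dosage above sibling and ancestor as amplification, and retest that class, since its marker readings are unreliable.
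6. Sequence the promoter, because single-copy clones can also adapt through changes farther upstream or in trans.
7. Record "single-copy promoter mutant" only for clones with ancestral dosage and a mutated promoter.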